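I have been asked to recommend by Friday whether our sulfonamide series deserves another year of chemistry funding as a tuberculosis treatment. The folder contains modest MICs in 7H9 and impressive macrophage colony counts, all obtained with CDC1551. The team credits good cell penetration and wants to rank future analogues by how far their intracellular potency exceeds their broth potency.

Before I endorse a budget, I need to know whether that advantage belongs to the compounds or to the strain. CDC1551 lacks working MetH, so it depends on MetE for methionine synthesis and methylfolate recycling. Vitamin B12 represses MetE. Our broth has none, but macrophages seem to provide it. Trapped folate could therefore explain the whole gap without any special penetration.

I'll request MICs for CDC1551 and MetH-intact H37Rv under three conditions: no additions, B12, and B12 with 1 mM L-methionine. We'll start at 1 µM cyanocobalamin, kept dark, and go up until the values settle. I need growth in every drug-free control, because the vitamin alone could stall CDC1551.

Then I'll divide the plain MIC by the B12 MIC. If only CDC1551 shifts substantially, and methionine fails to erase the shift, the team's ranking may just reward a strain-specific weakness. The mechanism is inferred in tuberculosis, so I also want treated and untreated macrophage counts for both strains at 0 and 72 hours.

On Friday I'll recommend making funding conditional on activity against MetH-intact bacteria.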